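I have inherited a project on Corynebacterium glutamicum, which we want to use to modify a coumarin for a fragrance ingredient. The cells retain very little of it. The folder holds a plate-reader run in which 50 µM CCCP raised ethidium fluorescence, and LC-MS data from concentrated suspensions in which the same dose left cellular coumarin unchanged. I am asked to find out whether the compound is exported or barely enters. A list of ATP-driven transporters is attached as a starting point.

The CCCP dose was validated on a different molecule in a different assay. A dose that raises ethidium can leave another compound unchanged even when a pump from a proton-driven family limits it. Substrate differences, cell density or incubation time might explain this. I will match conditions, but record any null as "no detectable CCCP effect." It gives me no reason to favor ATP-driven exporters.

1. I will choose candidates across families, ideally by transposon screening at a partly inhibitory coumarin concentration, and confirm that knockdown sensitizes cells.
2. I will induce CRISPR interference for 18–24 hours, including a non-targeting guide and same-family transporters that were not hits.
3. I will then fix half of each culture for one hour in paraformaldehyde, using 4% for LC-MS or 2% for ethidium. This stops pumping but preserves gross envelope defects.
4. I will check that CCCP raises ethidium only in live cells, while a known wall defect raises it in both halves.
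5. Starting with 20 µM coumarin, four hours and two cold washes, I will calculate A = pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard.
6. The deciding comparison is R = A(depleted) / A(undepleted) across biological replicates, calculated separately for live and fixed cells because fixation shifts the baseline. R above one only in live cells suggests efflux. A rise in both suggests leakiness, without excluding efflux.
7. I will check calcein AM accumulation, which losing a selective pump should leave unchanged.
8. I will restore a guide-resistant gene with its operon partner, alongside a similarly expressed transport-inactive mutant. Only the active version should lower accumulation. Growth is a poor readout because inactive protein can partly rescue it.

The CCCP warning rests on one drug and one mycobacterial transporter, so my own controls matter. Redundant pumps could hide an effect, and metabolism-dependent uptake or conversion of the coumarin would make the fixed comparison unreliable. I must check conversion first. Even consistent results will not prove direct transport.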